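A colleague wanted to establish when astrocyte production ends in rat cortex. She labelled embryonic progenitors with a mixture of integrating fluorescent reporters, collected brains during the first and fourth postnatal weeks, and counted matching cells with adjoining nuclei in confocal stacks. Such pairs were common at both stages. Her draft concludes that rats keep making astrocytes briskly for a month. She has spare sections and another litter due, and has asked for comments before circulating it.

The abundance of sister pairs in fixed tissue reflects both how fast they form and how fast they come apart. In mouse cortex these rates fall together, leaving about a fifth of labelled astrocytes paired from the first week to the third, by which time division is rare. Her rats could therefore retain plenty of pairs while making hardly any cells. The mouse evidence is slim and lacks live tracking, so she needs to test this in rats as follows.

1. Measure division directly, since the conclusion depends on it. Stain spare sections from both stages for Ki67, and score paired and unpaired cells. A negative pair is probably not cycling, although its birth date remains unknown.
2. Confirm sisterhood using colour combinations rarer than 2% and a distance limit. Start with 600 µm, then recalibrate from the spread of the rarest colours in rat.
3. Measure the mean nuclear diameter, which is about 6 µm in mice, and count sisters closer than that in three dimensions as doublets. Compute 100 × cells in doublets / labelled astrocytes scored for each rat, including an age when division has ceased.
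4. Measure separation in new pups. Fix at two early ages, initially postnatal days 4 and 7, each with EdU given either 24 or 48 hours beforehand. Greater distances between EdU-positive sisters after the longer delay indicate movement, while shorter distances in older pups indicate slowing.
5. Plot the cortical depths of doublets and EdU-positive pairs. These should agree if doublets are recent. Doublets at all depths with EdU-positive pairs concentrated superficially would argue against her reading.

For now, the draft can say that sisters lie close together in the fourth week. It should claim continuing production only if Ki67 or EdU supports it at that age.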